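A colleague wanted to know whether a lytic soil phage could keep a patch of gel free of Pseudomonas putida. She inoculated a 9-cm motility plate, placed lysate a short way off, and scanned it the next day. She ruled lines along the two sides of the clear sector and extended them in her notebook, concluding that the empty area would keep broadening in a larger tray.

Review: The dish is too small to support that conclusion. Attractant left in the killed zone can pull both flanks back together, leaving just a narrow infection travelling with the front. Whether P. putida does this needs checking directly.

She should film an oil-covered 24-cm plate for about 48 hours, locate the front by frame subtraction, and wait for constant gap width with matching infection and front speeds. Any supporting model needs sequential infection stages and distinct nutrient and attractant fields, because exponential latency or one shared field would hide closure.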